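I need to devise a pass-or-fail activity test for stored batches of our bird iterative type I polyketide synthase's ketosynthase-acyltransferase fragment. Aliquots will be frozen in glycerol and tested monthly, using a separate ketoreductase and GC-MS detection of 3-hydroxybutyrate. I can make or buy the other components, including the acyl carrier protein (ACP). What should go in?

These parts normally work joined together, and contacts can fade when their supports are missing. Some antibody fragments similarly bind a cell receptor only with a drug present, possibly because it supplies extra contacts.

The synthase's own ACP, once excised, can load normally yet give no product, perhaps because it needs its tether. I could end up discarding good batches.

Naturally free-standing *E. coli* holo-ACP can succeed where changing boundaries and conditions fails. I'll first compare both carriers at 100 µM with 5 µM fresh fragment, verifying loading and ketosynthase priming, and adopt whichever gives cerulenin-sensitive product. If neither does, I'll suspect the fragment itself too and try the intact enzyme.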